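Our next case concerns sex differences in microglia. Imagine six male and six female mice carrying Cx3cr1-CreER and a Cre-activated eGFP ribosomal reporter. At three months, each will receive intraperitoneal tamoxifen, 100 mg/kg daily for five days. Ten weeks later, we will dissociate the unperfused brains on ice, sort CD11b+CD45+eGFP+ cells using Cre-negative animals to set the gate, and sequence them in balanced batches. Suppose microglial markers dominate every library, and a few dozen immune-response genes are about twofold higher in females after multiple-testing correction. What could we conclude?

The label starts in every Cx3cr1-expressing cell that recombines during dosing, including monocytes, and unperfused brains will carry blood into the sorter. However, monocytes are replaced within days to a few weeks from marrow stem cells that are essentially unlabelled. After ten weeks they will be almost entirely eGFP-negative and excluded, while self-renewing microglia keep the label.

Meningeal and perivascular macrophages also keep it and can pass your gate. They should make up only a few percent of the sorted cells, so they could produce a twofold difference only in genes they express far more strongly than microglia, and only if their abundance or state differed by sex. Checking whether Mrc1, Lyve1 and Cd163 track your hits would reveal this.

Dissociation could also change the RNA before it is read, but working on ice suppresses that response, and both sexes are handled alike.

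You could reasonably conclude that microglia from females express these immune-response genes about twofold more highly in this tamoxifen-treated reporter line at about five and a half months. Blood contamination is not a credible explanation. The result establishes a difference in expression, while its cause and functional consequences remain open.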